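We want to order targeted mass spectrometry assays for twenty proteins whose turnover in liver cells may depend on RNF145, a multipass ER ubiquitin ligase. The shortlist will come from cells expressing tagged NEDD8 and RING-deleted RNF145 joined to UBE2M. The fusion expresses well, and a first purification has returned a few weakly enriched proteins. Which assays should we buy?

Ranking these hits is the usual move, but it assumes that an expressed fusion transfers NEDD8. Roughly, signal = fusion abundance × substrate occupancy × transfer efficiency. Expression establishes only the first factor. With the membrane region retained, the product can still approach zero, whereas short cytosolic fragments can label even membrane-anchored proteins. This is untested for most ligases, so measure transfer before buying anything. Compare three RING-free fusions: the smallest plausible cytosolic binding region, a longer version, and your existing construct. Build the shortlist using only those that raise total NEDD8 conjugates and modify a known substrate.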